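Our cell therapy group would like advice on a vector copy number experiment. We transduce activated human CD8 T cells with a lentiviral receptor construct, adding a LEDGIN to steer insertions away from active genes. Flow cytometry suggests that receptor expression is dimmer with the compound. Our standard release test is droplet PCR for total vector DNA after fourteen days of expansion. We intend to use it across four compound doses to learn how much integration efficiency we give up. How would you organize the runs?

Keep the release test for describing your final product, but measure integration efficiency around day 3. Dimmer expression may mean quieter proviruses. If expressing cells expand more slowly, untreated cultures will lose copies faster, and day 14 could hide the entire cost of the compound.

Split each donor's cells among vehicle, your doses and raltegravir at matched IC50 multiples. On day 3, run nested Alu-LTR qPCR with primers suited to your vector, normalized to a single-copy gene. Total DNA is still inflated by unintegrated forms then. Treated divided by vehicle gives relative integration.

Repeat the assay on days 7 and 14. Divide each culture's later value by its day 3 value to obtain retention. Retargeting may change Alu-LTR detection, but that should largely cancel in this ratio. Treated retention divided by vehicle retention is the late bias.

This selection is inferred from HIV reporters in few donors, and your receptor could affect growth differently. If retention matches across doses, your release test can answer the efficiency question too.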